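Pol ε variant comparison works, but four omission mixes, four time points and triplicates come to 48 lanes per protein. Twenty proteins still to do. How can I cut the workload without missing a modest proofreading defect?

I'd screen with one omission mix and two time points, keeping the triplicates, since replication is what reveals modest defects. That makes 6 lanes per protein.

From your existing data, choose the mix that best separates wild type from exonuclease-deficient enzyme, at times when plenty of primer remains. Favour a single template A, G or T, with 200 µM dNTPs and excess DNA. Omitting dGTP can hide defects, because even wild-type human Pol ε can readily pass template C. This varies between labs, so check yours.

Include both controls on each gel, run replicates on separate days, and add one short reaction with all four dNTPs per protein to check activity.

First confirm that this design detects your mildest known variant, or wild type mixed with 20% exonuclease-deficient enzyme. Save the full panel for hits and borderline cases.

If separation is poor, measure mismatched primer trimming without dNTPs instead, though that can miss variants that favour extension over editing. Pooling quenched reactions with differently coloured primers halves the lanes again.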